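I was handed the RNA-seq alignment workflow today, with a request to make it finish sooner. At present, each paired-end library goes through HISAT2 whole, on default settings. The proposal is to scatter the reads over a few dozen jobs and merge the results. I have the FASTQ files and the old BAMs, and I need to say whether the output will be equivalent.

My instinct is to compare alignment rates, but those will barely move. Each job learns its own junctions, and knowing fewer probably hides alternative placements, letting ambiguous reads pass as unique. I should anticipate a percent or two more unique reads and around a tenth fewer secondary alignments, without crediting that as accuracy.

Evidence for those sizes is thin, so I'll run one library both ways and compute 100 × (merged − unsplit) / unsplit for both counts. I'll also propose a few multithreaded processes, with the same number for every sample.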